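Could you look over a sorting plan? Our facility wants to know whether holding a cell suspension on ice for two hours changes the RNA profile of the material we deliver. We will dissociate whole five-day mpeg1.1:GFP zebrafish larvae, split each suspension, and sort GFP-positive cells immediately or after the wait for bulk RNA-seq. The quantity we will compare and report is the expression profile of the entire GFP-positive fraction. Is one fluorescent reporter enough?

Yes. These sorts contain several cell types besides macrophages, which causes trouble when their bulk profile is presented as macrophage expression. Your question concerns the entire GFP-positive fraction, so all those cells belong in the measurement. Even a change in their proportions on ice would be a real change in what you deliver.

Collect live, GFP-positive singlets with identical gates at both times, and compare the paired samples across independent suspensions. You need no macrophage purity test or extra reporter. Go ahead, and report the results for the whole fraction as planned.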